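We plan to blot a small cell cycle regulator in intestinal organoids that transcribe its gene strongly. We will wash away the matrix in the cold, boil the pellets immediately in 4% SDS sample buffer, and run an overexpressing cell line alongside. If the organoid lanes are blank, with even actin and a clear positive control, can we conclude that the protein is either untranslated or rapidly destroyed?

Proteolysis in the tube is the familiar objection, but immediate boiling makes it unlikely. Both of your explanations, however, take for granted that lysis releases whatever is there. Incomplete release can conceal a scarce molecule while an abundant one remains easy to see. Your overexpressing line could lose much of its target and still give a band, and actin is a different protein altogether. You might thus pursue a regulatory mechanism for an absence created at the bench.

RGC-32 sets a precedent in B cells, where weak expression can be invisible in 4% SDS until 300 mM NaCl is added. Ionic interactions may be responsible. That is only one protein, so for yours it is a possibility to check.

Divide the organoids and control cells into matched pellets, and lyse them with or without 300 mM NaCl, using identical sonication and heating. Run them on one gel, and re-extract any insoluble residue. Should salt repeatedly expose a band, verify it by knockdown and use that buffer for studying synthesis or degradation. Otherwise, report only that the protein is undetectable under these conditions.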